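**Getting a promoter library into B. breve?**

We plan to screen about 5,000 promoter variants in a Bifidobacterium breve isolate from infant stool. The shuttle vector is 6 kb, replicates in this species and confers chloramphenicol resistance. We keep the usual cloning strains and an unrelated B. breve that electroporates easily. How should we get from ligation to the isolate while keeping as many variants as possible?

**Best answer**

Your route has to pass through one host before reaching another, and DNA keeps the chemical marks of whichever cell last copied it. Bacteria use such marks to decide what to destroy. Some of their enzymes cut sites that lack a mark, while others cut because a mark is there, so borrowed marks can be a liability.

Your easy B. breve is the tempting stopover. However, strains of one species differ in their restriction systems. Its methylation may leave the isolate's sites uncovered, and probably can also supply targets for methylation-dependent enzymes. You could lose much of the library and mistake missing variants for promoters the cells can't tolerate.

Don't count on a relative for partial protection. Plasmid from the same species can transform worse than unmethylated plasmid, though nobody knows how often. Unless you have a donor derived from this isolate, or one with a verified matching pattern, build and check the library in a cloning strain, then move it into dam⁻ dcm⁻ E. coli, collecting many times more colonies than variants. Purify from that pool, since ordinary cloning strains add their own methylation. Start with 0.5–1.5 µg per 100 µL of cells, and use a pilot to work out how many electroporations will cover the library.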